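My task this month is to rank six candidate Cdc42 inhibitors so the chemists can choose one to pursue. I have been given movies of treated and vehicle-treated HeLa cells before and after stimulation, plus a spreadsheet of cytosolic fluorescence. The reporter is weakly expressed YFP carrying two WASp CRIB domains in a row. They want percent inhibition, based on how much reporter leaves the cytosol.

My ranking depends on the vehicle response, which this reporter may compress. Adjacent WASp CRIBs add avidity but settle on the membrane before stimulation, even with weak promoters. That evidence is qualitative, from one construct, so I will first compare resting cells with a free-YFP control. If the rim is strong, I will request new movies using dimericTomato–CRIB or CRIB–YFP–CRIB. Both partly avoid it and relocate better than one domain. Only then will I calculate background-corrected depletion, 100 × (1 − after/before), and compare each compound with vehicle.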